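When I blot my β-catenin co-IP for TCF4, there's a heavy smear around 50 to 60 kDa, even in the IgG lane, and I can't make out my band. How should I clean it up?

That's almost certainly heavy chain from your IP antibody, picked up by the secondary. Switch to a light-chain-specific secondary or a conformation-specific reagent such as TrueBlot or VeriBlot, which needs fully reduced, boiled samples. Alternatively, IP with mouse anti-β-catenin and blot with rabbit anti-TCF4 and a cross-adsorbed secondary.

A secondary-only blot including a beads-only lane will confirm the source. If that lane smears too, suspect shed protein A/G.

For shedding or persistent heavy chain, crosslink the antibody to the beads and elute with 0.1 M glycine, pH 2.5, neutralising immediately.

Run an 8% gel further, with 2 to 5% input alongside, to resolve the TCF4 forms near 60 and 80 kDa. Check that your antibody recognises TCF7L2, since the unrelated E2-2 is also called TCF4.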